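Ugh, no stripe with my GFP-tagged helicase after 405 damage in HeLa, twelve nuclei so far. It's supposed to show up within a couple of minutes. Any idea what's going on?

My best bet is too little damage, especially if you aren't presensitizing. Try Hoechst 33342 at 1 to 2 µg/mL for 10 to 20 minutes, or 10 µM BrdU for 24 hours, and run GFP-XRCC1 or PARP1 with identical settings. Either should stripe within a minute.

If the control fails, increase power or iterations in twofold steps until it works. If it stripes, consider these in order:

- Excess free protein or bleaching may hide recruitment. Start with dim cells, image every 5 seconds for two minutes and then every 30 seconds to 15 minutes, and measure the track against neighboring nucleoplasm.
- Your helicase may need heavier or different damage, since XRCC1 responds readily to single-strand breaks. Try a dose series and match the original report's sensitizer.
- The tag may interfere. Check that the fusion is nuclear and full length, and try GFP at the other end.
- Recruitment may require S or G2 phase. Twelve asynchronous cells should have included some, but mCherry-PCNA will identify the replicating ones.
- If yours is a splicing helicase, too little may be free to move. Try brighter cells or an hour of 50 µM DRB to release it, though a stripe seen only then may not reflect its normal behavior.

Keep the cells at 37 °C and use a gridded dish, so you can fix about ten minutes after damage and stain for γH2AX and the helicase, including some irradiated untransfected neighbors. Brief detergent pre-extraction often uncovers a faint track. If only the endogenous protein stripes, rebuild the fusion. If neither does despite strong γH2AX, try the published cell line or a 355 nm laser.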